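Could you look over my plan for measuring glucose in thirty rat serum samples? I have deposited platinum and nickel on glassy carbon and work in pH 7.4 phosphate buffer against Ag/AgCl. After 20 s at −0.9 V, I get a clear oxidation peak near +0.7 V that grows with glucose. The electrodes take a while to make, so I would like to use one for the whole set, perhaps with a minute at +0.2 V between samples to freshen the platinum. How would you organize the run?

The most important change is to make that minute −0.2 V. Your platinum is mainly a source of hydroxide, while the glucose reacts with NiOOH, so nickel is the surface to look after. Holding at 0 to +0.2 V worsens reuse and would leave your later sera reading low. The probable reason is that gluconate stays attached to oxidized nickel until the potential turns mildly negative. Your −0.9 V pulse will not stop the decline and may react the residue further, so clean before pulsing again.

1. Set up an unstirred cycle. Give 20 s at −0.9 V, scan immediately from 0 to +0.8 V and back at 50 mV/s, and finish with 60 s at −0.2 V. Change the solution after that.

2. Run it five times in fresh buffer. Expect the background to fall and the peaks near +0.7 and +0.5 V to sharpen. This also helps reduce urate and ascorbate interference.

3. Spare a few electrodes to check the cleaning, because support for these exact settings is limited. Repeat your highest standard with no hold on one and with holds around −0.2 V on the others. Use the setting with the least drift.

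4. Calibrate using R = |anodic current near +0.7 V / cathodic current near +0.5 V|. The reduction peak continues to shrink after the oxidation current levels off, so expect linearity up to a few millimolar, with a poorer detection limit of a few tenths of a millimolar. Establish your own limits.

5. Mix one part serum with four parts buffer, and multiply the measured concentration by five. Neat serum can read several times too low, and a stronger pulse will not rescue it.

6. Include blanks, spiked sera and repeat standards. Blanks should come back to baseline and the added glucose should be recovered. Plot both raw currents as well, because a steady ratio can mask a loss of active nickel.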